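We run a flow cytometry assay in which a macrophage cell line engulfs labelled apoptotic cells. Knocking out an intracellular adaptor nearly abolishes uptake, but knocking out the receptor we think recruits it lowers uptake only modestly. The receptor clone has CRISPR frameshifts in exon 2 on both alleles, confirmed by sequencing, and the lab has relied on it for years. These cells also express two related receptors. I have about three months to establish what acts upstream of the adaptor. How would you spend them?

Most people would start by knocking out the related receptors in the existing clone. That assumes the clone makes no working receptor, which sequencing has not shown. Cells can skip an edited exon, begin translation downstream or express an isoform that never used it. A little surviving receptor could sustain most uptake. Any further drop in a double mutant would then be ambiguous, since a partial defect can be worsened from within the same pathway or from a parallel one. I would work in this order.

1. Map the edits onto every known transcript. Look for alternative promoters, later start codons and whether skipping exon 2 preserves the frame.

2. Blot the clone and parental cells under your assay conditions, adding a confirmed negative lysate if you can get one. Inspect the whole lane, because a shorter form can increase while the main band disappears. Check the epitope too, as a C-terminal antibody misses N-terminal fragments. Total mRNA is no substitute, since it can persist or even rise in mutants.

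3. If any doubt remains, excise the coding region with flanking guides, or disrupt an essential exon common to all isoforms. Isolate two independent clones and verify that the protein is absent. This step deserves most of your time, and these clones will also reveal whether faint bands in the old one were cross-reactivity.

4. Assay the new clones, old clone, adaptor null and parental line in the same runs. Record both the fraction of cells that engulf and the amount taken up per cell. Confirm internalization by microscopy with a different label, and rescue by re-expressing the receptor.

5. Decide from that comparison. If the new clones resemble the adaptor null, you need no redundant receptor to explain the difference, although this neither proves binding nor excludes a co-receptor. If they still engulf more, delete the related receptors in a verified clone.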